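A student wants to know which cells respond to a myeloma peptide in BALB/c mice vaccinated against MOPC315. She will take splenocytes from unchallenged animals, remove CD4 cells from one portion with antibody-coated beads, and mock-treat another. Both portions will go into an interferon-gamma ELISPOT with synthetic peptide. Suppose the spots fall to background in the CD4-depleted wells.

**1. When can an anti-CD4 experiment give a misleading answer in this model?**

The risk arises when antibody is given to tumor-challenged mice and growth is the readout. Anti-CD4 appears to slow marrow-homing MOPC315 in vaccinated BALB/c mice, which could disguise a loss of protection. That kind of experiment calls for comparing antibody with isotype in unvaccinated, challenged animals as well.

**2. Could the same thing happen in her wells?**

It could not. They contain splenocytes and peptide, and the spots record cytokine release. There is no tumor for an antibody to restrain, so there is no change in growth to offset the missing cells. Extra tumor-challenged groups would add nothing to this measurement.

**3. How should she read the lost signal?**

She should read it in the usual way, after the routine checks that CD4 cells were removed, the remaining cells are viable and respond to a positive control, and the mock-treated cells respond above the no-peptide background. With those in order, she should report that the peptide response in this assay depends on CD4 cells.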